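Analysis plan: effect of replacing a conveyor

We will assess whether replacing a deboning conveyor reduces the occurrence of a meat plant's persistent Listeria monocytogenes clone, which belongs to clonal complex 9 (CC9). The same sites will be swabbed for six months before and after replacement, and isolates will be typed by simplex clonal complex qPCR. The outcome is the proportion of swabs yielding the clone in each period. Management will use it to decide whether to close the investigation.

Classification will precede any comparison of periods. Members of a CC9 clone can lack the qPCR target lmo1118, and these test negative. Scoring negatives as absence could therefore make a surviving clone appear to have gone.

Isolates from both periods will be tested in duplicate, with 5–15 ng DNA per 10 μL reaction, for CC9 and then the plant's other known complexes. The local cutoff will start at Ct < 18, which largely prevents the wrong-complex calls that Ct ≤ 25 can admit. Negative and intermediate isolates will advance to the next assay.

The remainder will undergo prs/plcA species qPCR, and all unassigned L. monocytogenes will be sequenced. Multilocus sequence typing (MLST) will give the complex, and whole-genome MLST will give relatedness to the resident clone.

For each period, we will divide swabs yielding either a clear CC9 positive, counted as a presumptive member, or a genome-matched member by all swabs taken. We will report the change once every isolate is assigned, and keep the investigation open if either category occurs after replacement.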